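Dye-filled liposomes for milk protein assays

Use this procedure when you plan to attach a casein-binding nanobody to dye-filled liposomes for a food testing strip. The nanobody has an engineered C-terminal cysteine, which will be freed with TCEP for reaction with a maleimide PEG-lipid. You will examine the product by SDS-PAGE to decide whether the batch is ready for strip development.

1. Limit reduction to 5 minutes at room temperature, or 15 minutes on ice, using a 200-fold molar excess of TCEP. Fifteen minutes at room temperature before coupling at 8 mol% maleimide can create an oversized conjugate, thought to arise when the internal disulfide opens and takes extra lipids.
2. Desalt straight away. This ends the exposure and removes TCEP, which can consume maleimide.
3. Couple to liposomes with 4 mol% each of maleimide-PEG-DSPE and methoxy-PEG-DSPE. This appears to favor single attachment, while less maleimide reduces yield.
4. Couple a harshly reduced control to the same batch, and run both products beside free nanobody. This reveals whether any heavy band depends on reduction.

Is this certain to work for the casein nanobody? No. Gentler reduction makes the band fainter for one anti-MET nanobody, by an unmeasured amount, and other binders may differ.

Let your gel decide. Without a heavy conjugate, either reduction is acceptable. With an unchanging heavy share, go milder and investigate anomalous migration or amine reactions. With a larger share in the harsh control, adopt the mildest condition that couples efficiently.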